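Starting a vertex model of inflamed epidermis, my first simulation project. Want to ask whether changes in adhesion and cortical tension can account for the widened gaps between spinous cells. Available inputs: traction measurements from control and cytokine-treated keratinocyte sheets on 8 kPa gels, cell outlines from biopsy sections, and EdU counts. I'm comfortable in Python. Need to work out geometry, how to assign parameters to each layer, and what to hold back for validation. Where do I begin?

Begin with a small 2D cross-section that can actually open gaps. A standard vertex model can't, because neighbors share edges. I'd give each cell its own boundary of 20 to 40 nodes, with area elasticity, cortical tension and breakable adhesive springs to its neighbors. NumPy with Numba is enough. A conventional model in tyssue is easier if you only need cell shapes, but it won't answer the gap question.

Get two cells working first, checking that their contact shrinks as tension rises or adhesion falls. Then build about 100 to 200 cells, periodic sideways, attached to a flat basement membrane and capped by a stiff upper layer. Relax to equilibrium and leave out division initially. EdU can later set relative basal division rates, though absolute rates need an S-phase duration.

Use control outlines to set each layer's cell sizes and shapes, but keep the mechanics to basal and suprabasal parameter sets. Scale lengths by cell diameter and forces by control tension. Your tractions measure force on the gel, so they constrain cortical tension only indirectly, even with monolayer stress microscopy. Don't carry the treated-to-control ratio into the tissue, even for basal cells. Psoriasis-like cytokines can raise myosin phosphorylation in monolayers, including on soft gels, yet lower it in stratified epidermis, while junctions weaken in both. That reversal isn't firmly established, so sweep tension and adhesion in both layers from about a quarter to four times control, including the case where both fall. If you can get spare sections, stain for phospho-myosin light chain (Ser19 and Thr18/Ser19) and E-cadherin to check the likely direction by layer, remembering that staining doesn't measure force.

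Calibrate on control tissue and hold back all the inflamed outlines, splitting by donor if you must fit to any. Decide beforehand to compare gap fraction, gap width and contact length by layer. Run tension alone, adhesion alone and both, with about ten random starting tissues each. Expect a band of solutions, because gaps largely reflect the ratio of the two, so a good fit with raised tension wouldn't show that tension rose.

Include intercellular fluid pressure as a competing explanation, since widened spinous gaps often reflect edema. Before coding, check that your outlines preserve the gaps, as watershed segmentation usually erases them.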